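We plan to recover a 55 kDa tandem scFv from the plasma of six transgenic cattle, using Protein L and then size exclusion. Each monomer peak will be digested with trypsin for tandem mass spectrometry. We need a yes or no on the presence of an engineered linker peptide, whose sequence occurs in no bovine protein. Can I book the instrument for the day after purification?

Yes, though a single peak drawn from plasma does invite caution, since different molecules can elute together. Sugar chains extended with alternating neutral and charged units, for instance, can hide beneath their starting material when the two effects on retention cancel.

Your peak may be mixed too. Despite its reputation, Protein L can bring through bovine IgG, albumin–product complexes and a 50 kDa kappa species that tracks the monomer. That inflates purity and yield, and is why Fc-free products benefit from passing through Protein G to shed IgG.

But the error requires a readout that credits everything in the peak to your product. Yours identifies a sequence that no bovine contaminant can supply. Keep your two columns, digest overnight, and confirm the peptide from its fragment spectrum the next day.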